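A weakness may stay silent until the system is pushed. Two things I've been reading make the point.

A peptide that frees a sodium channel from its anchoring protein does little in resting sensory neurons. After chemical sensitization it lowers conductance, probably because newly delivered channels need anchoring. Recording more resting cells is unlikely to help.

Zebrafish larvae on a muscle-wasting steroid can look undamaged when stained. Warm them so that they swim, and fibres detach, probably from the added strain. As with the neurons, the challenge produces the measurable difference.

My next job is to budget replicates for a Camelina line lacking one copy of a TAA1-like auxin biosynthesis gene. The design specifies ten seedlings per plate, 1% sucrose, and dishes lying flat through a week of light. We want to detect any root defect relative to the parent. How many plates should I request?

I would be buying precision in a setting where there may be almost nothing to detect. Those dishes could be my quiet neurons or idle larvae, and a large experiment might only make a false dismissal more convincing.

What reveals the defect in Arabidopsis is a matter of observation, with no known mechanism. Its mild taa1 mutant, wei8, develops severe gravitropic and meristem defects on vertical plates after three days of darkness and four of continuous light. The evidence is slender, and Camelina's extra gene copies might compensate regardless.

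So I'll first pilot that schedule in both orientations, with wei8 and its wild type alongside. I'll score root direction and meristem damage, then calculate replicates from the plate-to-plate variation in whichever condition best separates the Camelina lines.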